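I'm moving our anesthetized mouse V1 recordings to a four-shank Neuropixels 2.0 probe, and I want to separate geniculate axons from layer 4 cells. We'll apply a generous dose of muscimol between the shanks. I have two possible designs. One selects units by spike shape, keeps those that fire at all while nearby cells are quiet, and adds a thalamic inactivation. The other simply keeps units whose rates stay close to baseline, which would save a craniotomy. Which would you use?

Use the first design. Strong cortical muscimol in anesthetized mouse V1 takes away about four fifths of the average firing of thalamocortical axons, and changing probes will not protect them. The simpler design would assign real axons to the cortex. Not every lab gets the same result, so establish how much your own candidates slow.

Begin by labeling waveforms. Let small, multipeaked or spatially broad clusters through if they meet your quality standards. Average as many as 50,000 spikes per cluster, correct for channel sampling offsets and clip the plot at 5 µV. You want a second peak longer than 1 ms. On Neuropixels 1.0 it should span more than 10 channels, so convert that to distance along the shank for your site layout.

Collect a baseline, with a vehicle control if you can. Deliver 100 nL of 2.5 mM muscimol next to the probe and allow about 5 minutes. Inspect every shank, and repeat the injection if cortical cells are still firing.

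Judge each candidate against somatic units nearby on the same shank. Slower but continuing activity among nearly silent cells argues against a local origin. An undiminished rate among silent cells is also consistent with an axon, and would mean that the drop is absent under your conditions. Wherever candidates and neighbors are both silent or both active, the comparison is uninformative, and you should review the dose and its spread.

The extra craniotomy is worthwhile because single axons and single neurons can respond alike to muscimol. Before the cortex recovers, put 100 nL of 100 µM tetrodotoxin into the dorsal lateral geniculate. Almost complete loss of the leftover spikes supports a thalamic source, whereas survival points to a different source or an off-target injection.

Prepare both injection sites, and carry every candidate with the right shape and residual firing through to the thalamic test.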